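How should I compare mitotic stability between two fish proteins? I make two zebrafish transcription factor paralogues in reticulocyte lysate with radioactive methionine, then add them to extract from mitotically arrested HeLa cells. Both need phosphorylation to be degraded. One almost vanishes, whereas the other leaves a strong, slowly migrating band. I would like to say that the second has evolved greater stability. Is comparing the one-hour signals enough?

Not yet, because the two may enter the extract in different states. Reticulocyte kinases can phosphorylate proteins as they are made. If moderate phosphorylation promotes destruction but heavy phosphorylation prevents it, a paralogue that starts further along can escape more often and look intrinsically more stable.

Divide each translation. Leave one part alone and incubate another with agarose-bound alkaline phosphatase for 30 minutes at 37°C, titrating until only the fastest band remains. Add a plain-bead control. Put everything through desalting spin columns (about 6 kDa cutoff, in 20 mM Tris-HCl, pH 7.5). This removes the beads, whereas soluble enzyme would carry over and upset your extract.

Run all preparations in the same extract with equal lysate volumes and similar counts. Score all bands together against their time-zero total, paying particular attention to the final level.

If treatment delays the slow band and narrows the gap, translation contributed to your difference. If nothing changes, use untreated material. The precedent is a single muscle factor in frog egg extract, so this comparison is how you learn whether it applies in HeLa extract.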